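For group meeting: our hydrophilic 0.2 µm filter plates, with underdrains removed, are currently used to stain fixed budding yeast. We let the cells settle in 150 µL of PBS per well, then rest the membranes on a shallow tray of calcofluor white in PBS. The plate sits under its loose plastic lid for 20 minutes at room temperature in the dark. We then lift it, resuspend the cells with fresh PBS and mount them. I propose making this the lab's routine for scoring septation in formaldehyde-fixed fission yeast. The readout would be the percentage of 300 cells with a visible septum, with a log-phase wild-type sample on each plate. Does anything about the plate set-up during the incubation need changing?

The dye has to reach the cells from below, so I need to check transport first. Diffusion through the whole 150 µL, roughly 5 mm deep in a 96-well plate, would take many hours. But the cells have settled onto the membrane, so the relevant distance is its thickness, perhaps 150 µm. With an effective diffusion coefficient around 100 to 200 µm² per second, crossing takes a few minutes at most, comfortably within 20.

Could flow oppose that? Once the wet membrane touches the bath, the liquid in the well can drain downwards against the incoming dye. The head is only about 50 Pa, so I expect slow seepage through 0.2 µm pores. More decisively, this same arrangement already stains budding yeast, and changing the species alters neither the head nor the membrane.

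Fission yeast cells are far too large to cross the pores, so the shared tray cannot mix samples, and they should settle at least as readily. Their septa bind calcofluor strongly and remain stainable after formaldehyde, with no permeabilization needed. Septated cells might settle a little faster, but I resuspend the well before mounting, so I am not selecting a settled fraction. The log-phase wild type would reveal a general staining failure.

That leaves the loose lid. Evaporation over 20 minutes at room temperature, above a tray of liquid, should be a tiny fraction of 150 µL. Fixed cells need no aeration and cannot progress through division, and darkness protects the dye.

I see nothing in the incubation set-up that needs changing, so I will adopt it for fission yeast as proposed.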